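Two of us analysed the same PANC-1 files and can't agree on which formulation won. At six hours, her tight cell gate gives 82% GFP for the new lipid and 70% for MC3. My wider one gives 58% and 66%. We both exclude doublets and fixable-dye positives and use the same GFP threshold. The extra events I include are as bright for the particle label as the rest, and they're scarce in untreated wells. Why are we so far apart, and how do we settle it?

Most likely the new lipid is injuring a subset of cells, which drop in FSC and out of her gate. Such cells carry nearly normal particle signal but make little GFP, and a fixable dye can pass many as live even when propidium iodide (PI) and annexin V would stain them. She is measuring expression among healthy-looking cells, while you are including the injured ones.

The numbers fit that. If her gate sits inside yours and the extra events are all GFP-negative, they make up about 29% of your new-lipid population but only 6% of your MC3 population. If some express GFP, those fractions are higher.

The main alternative is that they are particle aggregates or labelled cell fragments, which would also be scarce in untreated wells. In that case her gate is closer to the truth. Having the same particle brightness as the other cells favours real cells, but doesn't prove it.

Today, gate the disputed events separately and compare their scatter, GFP and viability signal with the main population. A distinct cloud with lower FSC and cell-like SSC suggests injured cells, even if dye-negative, whereas a smear running down to the threshold suggests debris. Check against time too, to exclude a fluidics glitch.

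To settle it, repeat at 6 and 24 hours with your current dose, half and a quarter. Seed equally, collect the floating cells, and add counting beads and a particles-only tube. Stain unfixed cells with annexin V, PI (5 µg/mL) and a cell-permeant DNA dye such as Hoechst in calcium binding buffer for 15 to 30 minutes in the dark, then dilute and run unwashed. If colours clash, use parallel wells with unlabelled particles and non-fluorescent cargo. Your fixable dye may or may not be missing damage, so compare it on a matched LNP-treated aliquot, as heat-killed controls can't tell you. Full DNA content means cells, and PI or annexin positivity means damaged or dying. DNA-negative events can be excluded. If it remains ambiguous, sort them and look under a microscope.

Agree beforehand that the winner gives the most viable GFP-positive cells per well at 24 hours, and use one gating template, with viable meaning main scatter population and PI/annexin-negative. Counts matter because percentages can improve simply through loss of injured cells. For now, report both gates and the disputed fraction without naming a winner. The new lipid may be more potent but more toxic, so it could still win at a lower dose.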